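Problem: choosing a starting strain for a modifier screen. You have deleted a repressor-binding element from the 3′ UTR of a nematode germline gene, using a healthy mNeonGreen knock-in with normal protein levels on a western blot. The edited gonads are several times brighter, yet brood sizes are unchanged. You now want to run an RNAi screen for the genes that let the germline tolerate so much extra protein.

First establish that there is any tolerance to explain. The tag may weaken the protein so that even a large excess stays below the activity needed to disturb the germline. Healthy parents show only that the fusion suffices for ordinary development, and a blot reports only abundance. You could spend months screening for a buffer that does not exist.

Inject wild-type worms to make the identical deletion, since the tag is too close to cross away. Count broods in both deletion lines and both parents side by side. Keep the tagged pair for measuring fluorescence, and confirm by RT-qPCR that the deletion changes mRNA similarly in both backgrounds.

Let the untagged pair decide the next step. If the deletion reduces fertility only there, the apparent tolerance points to tag interference, and a suppressor screen in the untagged mutant makes more sense. If the untagged mutant also stays fertile across several temperatures, use it for your planned screen. Nobody knows how often tags hide such defects, so check your own fusion before ordering the library.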